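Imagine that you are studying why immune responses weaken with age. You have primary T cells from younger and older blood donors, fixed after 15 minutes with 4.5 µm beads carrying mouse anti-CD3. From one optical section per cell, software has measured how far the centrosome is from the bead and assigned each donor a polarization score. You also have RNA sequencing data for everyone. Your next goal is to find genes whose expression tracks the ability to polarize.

Your gene list will inherit whatever that score measures, so first ask where the beads are. T cells can engulf them, and a swallowed bead may end up next to the centrosome with no surface synapse. One section can miss this. If donors differ in uptake, you could find genes for engulfment and credit them with polarization.

So prepare fresh samples, fix them, and add fluorescent anti-mouse IgG before you permeabilize. Exposed beads take up the label, while enclosed ones do not. Collect z-stacks with a membrane marker to catch deep wrapping, and report the enclosed or wrapped fraction for each donor. Laboratories differ in what they see, so you need your own count.

If uptake is rare, score confirmed surface contacts, calling a centrosome polarized when it is under 4 µm from the bead center. If uptake is common, the remaining cells may misrepresent the donor. Move to flat stimulatory glass, as you would from the outset for Jurkat cells, and count centrosomes centered at that surface. Then bring in your expression data.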